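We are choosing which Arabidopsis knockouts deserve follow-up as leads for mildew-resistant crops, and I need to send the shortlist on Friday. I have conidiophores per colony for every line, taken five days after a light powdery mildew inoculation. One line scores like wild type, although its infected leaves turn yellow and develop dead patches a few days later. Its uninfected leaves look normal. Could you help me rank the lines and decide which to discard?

Leave the yellowing line unranked until you retest it. Light inoculation can delay necrosis, so your early count may have missed resistance that accompanies it.

Give that line and wild type about 100 conidia/mm², with a sparse set for comparison. On day seven, count conidiophores in random fields, including dead and empty ones. Divide by the leaf area examined, because colonies will have merged. Treat these settings as provisional, and check that lesions appeared about three days before harvest. Shortlist the line if its sporulation is reproducibly below wild type.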